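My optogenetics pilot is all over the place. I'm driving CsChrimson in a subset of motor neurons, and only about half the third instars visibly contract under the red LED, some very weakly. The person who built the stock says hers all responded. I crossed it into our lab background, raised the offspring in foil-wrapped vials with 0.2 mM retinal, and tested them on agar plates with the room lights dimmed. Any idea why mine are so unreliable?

My best bet is that only half your larvae carry both the driver and CsChrimson. If a parent became heterozygous or balanced when you crossed into your background, that is the ratio you would expect. The weak responses may be a separate problem. I would consider these causes, in order:

1. The transgenes are segregating. Even among carriers, going from two copies to one can weaken the response. Most CsChrimson constructs have an mVenus or tdTomato tag, so you can check expression directly. Rebuild homozygous stocks, or use a balancer you can score in larvae, such as TM6B with Tubby or a GFP-marked CyO.

2. The retinal is marginal. Although 0.2 mM can work, 0.5 to 1 mM is safer for larvae. Make a fresh 100 mM all-trans-retinal stock in ethanol, store it dark at -20°C, and mix it thoroughly into food that has cooled. Supplement any yeast paste too, or they will eat that instead.

3. The light is weak or uneven. Measure it at the agar surface, start around 0.1 to 0.5 mW/mm² at 620 to 660 nm, and give pulses of one to two seconds, at least 30 seconds apart. Test each larva in the same spot, rinsed free of food.

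4. Room light is desensitizing the channel. CsChrimson also responds to blue and green, so handle larvae in the dimmest light you can and film under infrared.

To tell these apart in an afternoon, test about 20 larvae individually, then score their fluorescence afterwards so the excitation light cannot affect the test. If the nonresponders lack the tag, it is genetics. If they express well, move the LED closer, and suspect retinal if that does not help.

Next time, raise her original stock alongside yours on the same food, with a no-retinal control. If hers also fails, fix the food or rig. If only yours does, rebuild from her stock, checking expression each generation.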